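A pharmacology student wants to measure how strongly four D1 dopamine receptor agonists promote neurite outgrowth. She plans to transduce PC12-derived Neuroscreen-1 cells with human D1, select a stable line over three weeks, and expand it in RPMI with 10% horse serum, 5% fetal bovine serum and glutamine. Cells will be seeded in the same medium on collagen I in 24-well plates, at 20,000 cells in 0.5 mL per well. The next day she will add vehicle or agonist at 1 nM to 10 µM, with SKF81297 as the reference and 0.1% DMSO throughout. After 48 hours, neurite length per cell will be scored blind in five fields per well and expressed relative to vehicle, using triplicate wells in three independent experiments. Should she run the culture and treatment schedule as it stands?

Serum can blunt differentiation, and no NGF is included, but cAMP signalling alone can drive neurites in these cells within 48 hours. Crowding is unlikely, since about 10,000 cells per cm² leaves room for a couple of doublings, and the DMSO is low and matched. Catechol agonists can oxidise, which could shift apparent potency, although a range extending to 10 µM gives considerable margin for detecting outgrowth.

The larger concern is that PC12-derived cells make and release dopamine, and she is giving them its receptor. Assuming a store of about 1 fmol per cell, 20,000 cells hold 20 pmol, equivalent to 40 nM in 0.5 mL. Overexpressed D1 can respond at around 10 nM, so releasing a quarter of that store could compete with her lower doses. In an expansion flask at an assumed 500,000 cells per mL, just 2% would suffice. These estimates omit oxidation and reuptake, which lower exposure, but also continuing synthesis and higher concentrations at the cell surface. This subclone may store less, but even a tenfold smaller store would not rule out activation in the flask.

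The line therefore risks stimulating itself throughout three weeks of selection, desensitising the receptor or favouring poor responders as responsive cells differentiate and divide more slowly. Dopamine could also raise outgrowth in vehicle wells, compressing every ratio and making partial agonists look inactive. Normalisation and replication would correct neither problem.

She should change the schedule. Interference is not certain, but prevention costs far less than remaking the line, so the recommendation is fairly firm. She should include the tyrosine hydroxylase inhibitor α-methyl-p-tyrosine from a few days before transduction through selection, expansion and treatment. She should also compare vehicle wells with and without the D1 antagonist SCH23390 in the first experiment, to check that no appreciable receptor-driven baseline remains.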